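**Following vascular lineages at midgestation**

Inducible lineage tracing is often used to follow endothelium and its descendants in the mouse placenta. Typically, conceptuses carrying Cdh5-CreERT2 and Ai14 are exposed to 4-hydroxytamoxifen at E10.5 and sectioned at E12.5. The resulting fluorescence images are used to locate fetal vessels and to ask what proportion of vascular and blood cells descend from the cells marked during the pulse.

Assign cell identity before consulting the reporter, because tdTomato borders both circulations. From maternal to fetal blood, expect labeled sinusoidal giant cells, labeled syncytiotrophoblast I (MCT1-positive), unlabeled syncytiotrophoblast II (MCT4-positive), and mostly labeled endothelium. About 70% of hematopoietic progenitors are also marked. Equating red with endothelium therefore turns maternal spaces into apparent fetal vessels.

1. Image tdTomato, MCT1 and MCT4 together by confocal microscopy. Omitting MCT1 makes trophoblast appear spared.
2. Locate fetal vessels with Endomucin or CD34 on neighboring sections.
3. Accept progenitors only if they show c-Kit and nuclear RUNX within a fetal vessel, since giant cells also express c-Kit.
4. For each population, divide reporter-positive, marker-positive cells by all marker-positive cells. Use length or area for syncytia.

Labeled progenitors need not be of placental origin, as aortic endothelium also recombines. These expectations rest on little evidence, and the extent of trophoblast labeling is uncertain. Repeat the stains whenever the dose, stage, reporter or driver line changes.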